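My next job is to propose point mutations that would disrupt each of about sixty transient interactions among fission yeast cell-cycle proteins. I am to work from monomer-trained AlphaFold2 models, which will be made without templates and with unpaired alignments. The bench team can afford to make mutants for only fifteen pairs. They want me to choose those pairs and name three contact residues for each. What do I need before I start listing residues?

I need correct poses, or the team will mutate surfaces that never touch. Choosing fifteen pairs from sixty means comparing models across complexes. My instinct is to sort by interface pLDDT, but for this purpose it is no better than pTM, and interface energy after constrained relaxation beats both at telling near-native models from wrong ones.

I will therefore run FastRelax on everything, holding backbone and side chains to their starting coordinates with ramping off. Then I will use InterfaceAnalyzer with REF15 to get cross-interface binding energies.

Since findings vary from lab to lab, I should also predict about 25 similar complexes with known structures and grade them by CAPRI criteria. On those I can compare ROC AUCs for energy, interface area, interface pLDDT and pTM, bootstrapping over complexes, and see whether −16 Rosetta units works as a first cutoff.

Unless a simpler score clearly equals energy there, I will take the fifteen passing pairs with the most negative energies and pick buried contact residues from their relaxed models.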